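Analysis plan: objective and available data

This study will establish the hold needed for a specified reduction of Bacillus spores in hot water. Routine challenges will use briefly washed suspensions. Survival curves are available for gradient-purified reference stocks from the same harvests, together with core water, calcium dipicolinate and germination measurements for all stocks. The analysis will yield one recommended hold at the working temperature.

The hold will be estimated from new survival curves of the briefly washed suspensions, covering at least two harvests under working conditions. Reference curves will be neither pooled with these nor substituted for them, because purification lowers wet-heat resistance, most markedly in plate-grown spores. Matching core water, calcium dipicolinate and germination will not count as evidence of equivalence, since these can remain constant as resistance drops. We will read the time to the target reduction from the slowest curve, add allowances for heating lag and batch variation, and verify it with identically washed spores.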